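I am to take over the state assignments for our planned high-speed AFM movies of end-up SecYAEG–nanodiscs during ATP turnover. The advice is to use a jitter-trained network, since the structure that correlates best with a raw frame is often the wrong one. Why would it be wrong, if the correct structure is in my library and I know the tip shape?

I would be matching one pose to a patchwork of poses, because the molecule moves while successive lines are recorded. In simulations of this complex, that alone removes over half the exactly correct assignments, even with a known tip. Motion explains only part of the network's advantage, since it also wins on undistorted images.

I will pair clean renderings with line-jittered copies spanning our distortion and train a network to classify and denoise together. It will choose each state, and I will fit only orientation, using the denoised frame.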